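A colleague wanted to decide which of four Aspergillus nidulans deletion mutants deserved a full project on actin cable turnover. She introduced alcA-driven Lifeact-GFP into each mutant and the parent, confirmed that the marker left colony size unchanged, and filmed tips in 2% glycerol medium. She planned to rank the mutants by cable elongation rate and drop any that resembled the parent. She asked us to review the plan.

Glycerol is the customary choice for alcA, but it yields enough Lifeact to slow cables roughly sixfold without shrinking colonies. That stabilization could mask a real defect and make her discard the best candidate.

Before ranking anything, she should regrow and film all five strains in minimal medium with 2% threonine and 0.01% glucose. The trace of repressor brings expression below the glycerol level while leaving cables trackable. Evidence for this mixture is slim, so she should confirm that the parent elongates cables at around 0.4–0.6 µm/s and calibrate each transformant.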